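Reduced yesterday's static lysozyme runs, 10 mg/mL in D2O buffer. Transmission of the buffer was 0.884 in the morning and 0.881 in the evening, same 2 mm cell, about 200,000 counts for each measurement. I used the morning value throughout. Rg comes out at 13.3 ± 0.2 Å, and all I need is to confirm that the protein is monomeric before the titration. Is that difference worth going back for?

No, keep the reduction you have. With 200,000 counts per measurement, each transmission is uncertain by about 0.002, or 0.003 if the empty beam had similar counts. Your two values therefore agree within counting error.

Even a real change of 0.3% would mostly rescale the buffer subtraction by that fraction, leaving a flat offset of roughly 0.0002 cm⁻¹. The forward scattering of lysozyme at this concentration is of order 0.1 cm⁻¹, so Rg would move by far less than your 0.2 Å error.

An Rg of 13.3 Å is also what you'd expect for monomeric lysozyme in D2O, whereas a dimer would be nearer 18 to 20 Å. Repulsion between molecules can lower the apparent Rg a little at 10 mg/mL, especially in low salt. If the Guinier plot is straight up to a QRg of about 1.3, with no low-Q upturn, go ahead with the titration. Keep this run's I(0) divided by concentration as your reference, since it will be a sensitive indicator of association as you add titrant.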